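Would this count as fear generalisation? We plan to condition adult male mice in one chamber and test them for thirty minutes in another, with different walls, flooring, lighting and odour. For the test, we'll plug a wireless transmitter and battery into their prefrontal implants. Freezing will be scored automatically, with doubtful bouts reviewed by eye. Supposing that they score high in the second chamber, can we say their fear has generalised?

Best answer: The usual objection is that the chambers are too alike, but you have changed all the main cues. Look instead at what the animals are wearing when you measure them. A recording device can alter its wearer's posture, and if the new posture resembles the response, the measurement partly reports on the device.

In your test, a mouse that settles down under its transmitter would be counted as afraid. Scores would err upward, and you could claim generalisation in animals that distinguish the chambers perfectly well.

Wireless headstages can lead even adult males to support the hardware on the floor or wall, with the nose lowered or the head tipped sideways. The load is probably responsible, although little evidence is available. Reviewing by eye won't sort these bouts, because a mouse in that position may be either frozen or resting. Nor can you delete them without losing true freezing.

To make your claim testable, first film habituated mice that have never been shocked, for thirty minutes with and without the transmitter. Include a side view, as propping can be invisible from above. If it appears, or immobility rises beyond day-to-day variation, make the assembly lighter, lower and better centred, then retest. If ambiguous bouts are still common, ask the generalisation question in a separate cohort with no device.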